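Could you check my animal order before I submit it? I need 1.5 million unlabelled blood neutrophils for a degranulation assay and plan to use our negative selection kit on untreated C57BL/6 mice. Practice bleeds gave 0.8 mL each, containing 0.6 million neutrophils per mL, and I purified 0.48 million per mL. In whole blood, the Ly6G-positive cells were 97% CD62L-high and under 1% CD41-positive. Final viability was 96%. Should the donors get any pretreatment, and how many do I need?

Fewer than 1% of your neutrophils carry CD41 before selection, which means that hardly any have platelets attached. When such aggregates are plentiful, as they often are in mouse blood, negative selection recovers fewer cells, and depleting the donors' platelets beforehand can help. Your blood has almost none to rescue. It matters that you stained whole blood, because a low figure in the purified fraction could simply mean that the aggregates had been discarded.

Your counts agree with the stain. Dividing 0.48 by 0.6 gives a recovery of 80%, so go ahead with untreated animals and your usual kit.

Each mouse should provide 0.48 million cells per mL multiplied by 0.8 mL, or about 0.38 million cells. Dividing 1.5 million by that and rounding up gives four donors. This leaves very little spare, so a fifth is reasonable if the assay cannot tolerate a short bleed. Keep the anticoagulant and collection technique from your practice runs, process the blood promptly, and check purity and viability on the day.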